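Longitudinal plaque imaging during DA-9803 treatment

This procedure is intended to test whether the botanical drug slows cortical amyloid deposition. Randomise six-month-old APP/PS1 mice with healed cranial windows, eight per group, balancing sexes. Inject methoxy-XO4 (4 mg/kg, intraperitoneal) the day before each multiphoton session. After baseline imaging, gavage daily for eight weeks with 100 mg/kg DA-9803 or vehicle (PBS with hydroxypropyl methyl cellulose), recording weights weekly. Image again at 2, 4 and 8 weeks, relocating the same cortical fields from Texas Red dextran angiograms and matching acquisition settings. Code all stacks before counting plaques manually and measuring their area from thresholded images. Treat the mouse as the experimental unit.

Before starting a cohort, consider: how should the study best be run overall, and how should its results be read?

If this study reported a false benefit despite good coding and matched settings, the likeliest hidden step would be labelling, since you count only plaques that take up methoxy-XO4. A botanical constituent could conceivably compete for amyloid binding sites, and the pretreatment baseline would not reveal it.

To erase plaques from your counts, however, it would have to survive oral absorption, enter the brain and occupy a large share of the abundant fibril sites. Nothing here suggests that, and you supply fresh dye before every session. Modest dimming could trim thresholded areas or hide the smallest deposits, but would leave most plaques countable. The vehicle is less plausible still, because hydroxypropyl methyl cellulose is essentially unabsorbed and the controls receive it. Window clouding could also hide plaques, but it should affect both groups and would show in your angiograms.

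I would run the study as written, keeping the interval from dye to imaging constant and following the same cortical volumes. For each mouse, calculate new plaques per volume and the growth of plaques present at baseline, then compare trajectories between groups. Your stacks already provide a check on labelling, since competition should dim established cores broadly, and terminal amyloid immunostaining would offer simple corroboration. Fewer new plaques and slower growth than with vehicle should be read as slowed deposition of fibrillar cortical amyloid. That result would not by itself demonstrate clearance or a change in soluble amyloid.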